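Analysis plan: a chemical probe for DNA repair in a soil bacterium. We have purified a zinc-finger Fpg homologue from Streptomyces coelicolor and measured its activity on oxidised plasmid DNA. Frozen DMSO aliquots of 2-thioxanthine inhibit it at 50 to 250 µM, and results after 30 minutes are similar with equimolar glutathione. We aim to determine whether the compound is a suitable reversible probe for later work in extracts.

All existing measurements used a thione stored in DMSO, where it can become a disulfide that oxidises zinc fingers. Pure 2-thioxanthine is not expected to inhibit in this range. The glutathione result will not count against oxidation, because a twofold slowing can almost vanish at a late endpoint.

Stock composition will therefore be settled first, by LC-MS, with freshly made DMSO-free reduced compound as the reference in every assay.

The primary outcome will be the zinc release constant, k. We will monitor 5 µM protein with 100 µM 4-(2-pyridylazo)resorcinol at 500 nm for 60 minutes without EDTA. After blank correction and zinc calibration in the presence of compound, release per protein will be fitted to A(1 − exp(−kt)). Each dose will have three arms: unprotected, equimolar glutathione and five equivalents of TCEP.

Few enzymes have been characterised this way, so activity will be sampled under identical conditions. Parallel loss of zinc and activity, blocked by TCEP, will count against use as a reversible probe. Since chelation and unfolding also liberate zinc, assigning oxidation will require non-reducing mass spectrometry.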